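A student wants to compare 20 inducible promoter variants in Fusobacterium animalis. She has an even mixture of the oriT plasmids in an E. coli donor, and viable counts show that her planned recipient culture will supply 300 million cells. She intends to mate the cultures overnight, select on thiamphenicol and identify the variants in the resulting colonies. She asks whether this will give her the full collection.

Untreated F. animalis typically yields just one transconjugant per ten million to one hundred million recipients.

**Question 1. Is her culture large enough?**

No. She can expect about 3 to 30 transconjugants. Capturing k equally common variants with 95% probability requires about k × ln(20k) independent events, which is 120 here. She therefore needs 1.2 to 12 billion untreated recipients, with extra for imbalance and sibling colonies.

**Question 2. Besides growing more cells, what should she change?**

She should incubate the recipient by itself in 12% (vol/vol) ethanol for 15 minutes, wash it, and only then introduce the donor. A gain of around fourfold is possible. Borrowing a 42°C heat shock from other bacteria may bring no improvement, leaving her with about a quarter of the achievable efficiency.

**Question 3. How will she know that it helped?**

The benefit is not established across strains, so she should mate treated and untreated halves of several independent cultures, measuring viability before and after exposure. Total transconjugants must rise, since cell death alone can improve the per-recipient figure. Poor survival calls for gentler exposure, and genotyping will confirm all 20 variants.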